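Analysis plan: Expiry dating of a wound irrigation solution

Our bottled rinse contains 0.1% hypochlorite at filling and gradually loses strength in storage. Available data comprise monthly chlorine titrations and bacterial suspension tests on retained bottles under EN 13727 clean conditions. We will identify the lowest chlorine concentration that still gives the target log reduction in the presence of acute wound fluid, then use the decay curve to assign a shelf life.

Before setting that threshold, we will retest aged bottles using inocula suspended in peptone broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2). Combining inoculum, 3 g/L albumin and, two minutes later, rinse at 1:1:8 leaves 2 g/L peptone and 0.3 g/L albumin.

Peptone represents exudate's chlorine-consuming fragments. Without it, weakened bottles look effective and expiry is set too late. Albumin plus erythrocytes could instead shorten shelf life needlessly. Because supporting evidence is sparse, we will verify the threshold against acute exudate at matching dilution.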